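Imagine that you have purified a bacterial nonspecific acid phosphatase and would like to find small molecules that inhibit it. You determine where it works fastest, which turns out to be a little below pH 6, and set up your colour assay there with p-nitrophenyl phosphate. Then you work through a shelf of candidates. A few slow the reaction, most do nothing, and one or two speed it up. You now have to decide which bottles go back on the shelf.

Test every candidate at pH 8 as well before you reject any. Why bother, when the enzyme is slower there? Because a ligand can stimulate at the acidic optimum yet inhibit in mild alkali, so your best assay conditions can hide a real inhibitor. Incubate longer if necessary, stop samples in NaOH, subtract blanks, and divide by the vehicle rate at the same pH. Keep whatever reproducibly inhibits at either value, and never average the two. Evidence for reversal is slim, so let your own paired measurements decide for each compound.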